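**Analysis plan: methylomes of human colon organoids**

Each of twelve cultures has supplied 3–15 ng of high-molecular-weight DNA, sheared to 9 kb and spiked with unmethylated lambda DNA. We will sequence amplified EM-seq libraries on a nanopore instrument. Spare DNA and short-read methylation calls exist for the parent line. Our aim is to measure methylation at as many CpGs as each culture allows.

**Preparation.** Coverage depends on how many distinct strands reach PCR whole. Standard denaturation (20% formamide, 85 °C) lowers yield at this length, probably through heat breakage that no later analysis can undo. We will therefore elute protected DNA in 6.6 µL, mix in 13.4 µL formamide (67% final), hold it at 80 °C for 10 minutes, and transfer it straight to ice. APOBEC tolerates dilution of this mixture into a 100 µL deamination, so no cleanup will intervene. Purification, KOD One amplification and selection with 0.85 volumes of ProNex beads will follow.

**Pilot.** These settings are not an established optimum. Before committing the cultures, we will prepare 5 ng portions of parent DNA both ways with identical cycle numbers.

**Primary measures.** We will record library yield, then downsample to equal sequenced bases and compare duplicate rates and CpGs covered. Raw output will not decide the matter, since it can dip while complexity rises.

**Quality control.** We expect a read N50 near 5 kb. Unconverted lambda cytosines, or methylation consistently above the short-read calls, will flag possible incomplete deamination.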